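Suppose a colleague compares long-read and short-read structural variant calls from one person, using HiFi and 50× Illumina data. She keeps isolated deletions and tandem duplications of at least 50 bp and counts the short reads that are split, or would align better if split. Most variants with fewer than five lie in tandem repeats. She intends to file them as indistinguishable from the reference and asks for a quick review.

The counts do not justify that label. A split read needs both a distinctive junction and a sufficiently accurate read across it, and her tally cannot say which is lacking. In data like hers, around three quarters of unsupported duplications and two fifths of unsupported deletions have distinguishable junctions. Most of those are short of correctly sequenced reads.

She should take a few dozen unsupported variants, plus supported controls, and treat each variant type separately.

1. Assemble each alternative allele from HiFi reads and verify it against spanning reads, since a faulty consensus imitates bad sequencing.
2. Align all read-length windows crossing its breakpoints to the reference, with and without the variant. The fraction scoring better with it is the expected support.
3. Map the Illumina reads to the allele with BWA-MEM and count breakpoint-crossing reads free of mismatches and indels.

Her label fits where expected support is below 0.3. At 0.5 or more, under five clean reads calls for rechecking the allele and then looking for noisy, absent or mismapped reads. Where both measures are high, she should examine her aligner and caller thresholds.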